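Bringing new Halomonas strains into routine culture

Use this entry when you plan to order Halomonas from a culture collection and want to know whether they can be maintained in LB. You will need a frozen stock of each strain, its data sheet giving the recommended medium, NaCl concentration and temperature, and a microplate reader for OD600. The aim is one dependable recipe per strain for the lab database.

1. Start with LB at 8% total NaCl, even if the sheet recommends little salt. Following the sheet fails for about a fifth of strains, mostly Marine Broth strains listed at up to 5%. Extra NaCl alone, to 8%, rescues about three quarters of those low-salt failures, so they are easily mistaken for strains needing special nutrients.

2. Use 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. Subtract any salt in premixed powder, because the total is what counts.

3. Preculture in this LB and inoculate the original medium alongside it. The second culture tells you whether the stock is viable. Incubate at 28 °C or 37 °C, whichever is closer to the sheet's temperature.

4. Give frozen inocula 14 days before recording failure. Roughly one strain in five shows no growth the next morning.

5. Retry weak or negative strains with 20 g total NaCl per litre. The first recipe suits about four fifths of strains, and the pair covers around 95%.

6. Subculture into the same medium at OD600 0.05, reading against a matching blank. This confirms that the recipe sustains growth.

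7. For a strain that fails both recipes, wash cells from one growing Marine Broth culture. Inoculate Marine Broth and LB at the recommended, 2% and 8% NaCl, and watch for up to 14 days. The strain may need a Marine Broth component, but it may merely revive badly in LB.

8. Adopt any LB that works. Otherwise, retain Marine Broth and test sea salts, magnesium and pH separately. Record a mineral or nutrient requirement only when adding that component restores growth, since the two media can differ in several ways.

An established lower-salt recipe can stay in use, particularly where corrosion or transformation efficiency matters. For new arrivals, begin at 8% and enter the successful base medium and NaCl concentration together in the database.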